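Responding systems have different thresholds, so an input adjusted for a sensitive one may draw nothing from another that works perfectly well.

In sparse labelling of mouse neurons, a dilute driver vector triggers a second, fluorescent vector. The hippocampal dilution can leave infected Purkinje cells unlit, probably because the trigger operates less readily in them. The remedy is to vary the driver alone while keeping its partner plentiful. More generally, a dose belongs to the target on which it was established.

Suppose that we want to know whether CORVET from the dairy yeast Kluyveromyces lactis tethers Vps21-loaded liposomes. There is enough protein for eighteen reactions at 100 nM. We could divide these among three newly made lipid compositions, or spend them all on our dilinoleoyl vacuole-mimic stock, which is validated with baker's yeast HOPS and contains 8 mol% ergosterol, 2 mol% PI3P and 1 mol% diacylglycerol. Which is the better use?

The single stock rests the whole answer on a dose validated elsewhere, and no amount of replication lifts a response over its threshold. PI3P is the counterpart of the driver, HOPS of the hippocampus, and CORVET possibly of the Purkinje cell. An active complex could be recorded as unable to tether.

Choose the three compositions. Baker's yeast CORVET needs about 10 mol% PI3P for efficient tethering, and although the dairy yeast's requirement is unknown, that is good reason to reach this level. Prepare 2, 5 and 10 mol% PI3P with 45.6, 42.6 and 37.6 mol% PC respectively. Hold the remaining vacuole-mimic lipids constant, since the baker's yeast complex fails in bare dilinoleoyl PC/PE despite high PI3P. Test each composition in triplicate, with and without Vps21.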